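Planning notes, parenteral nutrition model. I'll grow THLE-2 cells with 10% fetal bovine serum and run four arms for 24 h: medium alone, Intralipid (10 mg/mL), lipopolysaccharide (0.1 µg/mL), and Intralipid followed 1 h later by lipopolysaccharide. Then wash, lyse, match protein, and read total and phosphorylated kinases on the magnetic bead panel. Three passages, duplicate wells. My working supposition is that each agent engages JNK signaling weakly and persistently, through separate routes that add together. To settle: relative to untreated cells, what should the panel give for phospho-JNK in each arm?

Let's set untreated phospho-JNK, normalized to total JNK, at 1. If Intralipid adds an increment a and lipopolysaccharide adds b, our supposition gives 1 + a, 1 + b and 1 + a + b. Weak inputs should leave both the pathway and the beads well short of saturation.

Could we miss the signal by sampling at 24 hours? A brief JNK burst would be over, but we are supposing persistent activation, which this time point suits. Serum raises the baseline, though, so small single-agent increments could be hard to resolve.

We should also ask whether the agents interact in the medium. Lipid emulsions can take up lipopolysaccharide with help from serum transfer proteins, and our lipid is in large excess. Uptake tends to be gradual and incomplete, however, and 100 ng/mL is generally well above the activation threshold of responsive cells supplied with serum CD14 and binding protein. Erasing its contribution would probably require neutralizing most of the dose. Some trimming is more likely, although a combination that merely matches Intralipid would warrant testing that medium on TLR4 reporter cells before we reject additivity.

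So, if the supposition holds, we expect untreated cells lowest, each single agent slightly higher, and the combination highest, at approximately the sum of the two increments, with total JNK little changed. Purely for illustration, 1.2-fold and 1.3-fold alone would give about 1.5-fold together. The combination may be the only arm clearly distinguishable from untreated cells, which would not by itself indicate synergy.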